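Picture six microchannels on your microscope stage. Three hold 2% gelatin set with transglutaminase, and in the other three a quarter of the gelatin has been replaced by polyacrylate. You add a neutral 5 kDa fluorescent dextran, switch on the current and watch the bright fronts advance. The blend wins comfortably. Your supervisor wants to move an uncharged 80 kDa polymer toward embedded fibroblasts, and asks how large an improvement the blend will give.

Most of you would quote the ratio you just measured. Surely a gel that is 98% water lets everything travel together? It need not. Going from a small dextran to a large one can halve mobility in gelatin, yet raise it by half in the blend. Those opposite changes would triple your ratio. Different pore structures may be responsible, although that is unconfirmed.

So run 5, 20 and 80 kDa tracers in both gels, in your culture medium, with at least three channels each. Get each field from current, gel resistance and length: E = IR/L. Time the front for equal periods with the power on and off, and compute μ = (v_on − v_off)/E.

Now plot mobility against size, and give your supervisor the 80 kDa ratio. You may share one ratio across sizes only when large-tracer mobility divided by small-tracer mobility agrees between the gels within error.

The evidence here is limited, and labs disagree, so let your own plot tell you which way each gel slopes.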